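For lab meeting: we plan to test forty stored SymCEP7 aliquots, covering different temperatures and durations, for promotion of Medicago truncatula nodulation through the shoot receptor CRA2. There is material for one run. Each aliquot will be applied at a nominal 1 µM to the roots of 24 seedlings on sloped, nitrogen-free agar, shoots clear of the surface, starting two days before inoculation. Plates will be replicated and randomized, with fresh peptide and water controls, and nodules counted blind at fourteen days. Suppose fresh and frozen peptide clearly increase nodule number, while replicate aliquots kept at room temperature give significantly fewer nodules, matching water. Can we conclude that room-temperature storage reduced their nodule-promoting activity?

Your comparison depends on whether anything besides storage could bring those aliquots down to the water level. Nodule counts are noisy, and seedlings sharing a plate are not independent, but you have replicate aliquots, randomized replicate plates and blind counting. If the variation between plants is around 50%, as a guess, 24 seedlings give a standard error near 10% of the mean, somewhat more with plate effects. One aliquot in forty could look poor by chance, but replicates from the same condition are unlikely to fail together. You also have a significant difference from active peptide, so the claim does not rest merely on a resemblance to water.

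Could breakdown products suppress nodulation by supplying nitrogen? A 15-residue peptide at 1 µM contains roughly 20 µM nitrogen, far below the millimolar levels usually associated with strong inhibition. An unrelated inhibitor formed during storage would have to survive dilution and cancel the stimulation almost exactly in each replicate, which is a much more strained explanation than loss of activity.

Delivery to a shoot receptor is another possible concern, since the peptide must travel from the roots. Your fresh and frozen samples show that application works with this geometry and timing, and keeping the shoots off the agar limits direct exposure. Any decay on the plates during the sixteen days also applies to those controls. Storage might have impaired transport or receptor binding, or reduced the available dose through degradation or adsorption to the tube. The assay cannot separate these, but each is a way for an aliquot to lose nodule-promoting activity. Likewise, a single dose cannot tell you what fraction of active peptide remains.

Given that outcome, there is little risk of a misleading comparison. Run the experiment as planned, and you can conclude that room-temperature storage, for the durations tested, reduced the aliquots' nodule-promoting activity when applied to roots at a nominal 1 µM.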